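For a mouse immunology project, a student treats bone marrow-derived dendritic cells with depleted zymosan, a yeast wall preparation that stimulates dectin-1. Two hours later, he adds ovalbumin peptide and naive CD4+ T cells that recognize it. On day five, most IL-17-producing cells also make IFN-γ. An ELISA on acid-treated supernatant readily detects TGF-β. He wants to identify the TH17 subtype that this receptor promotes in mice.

**Question 1. Why can he not yet credit the receptor with this phenotype?**

The two-hour interval may have determined it. In human monocyte-derived cells, dectin-1 needs many hours to generate active TGF-β, a brake on IFN-γ. Early T cell addition yields mostly co-producers, whereas late addition yields mostly cells without IFN-γ. His ELISA cannot settle the matter because acid activates latent TGF-β, so he measured the total.

**Question 2. Which experiment would separate the explanations?**

He should prime one batch of dendritic cells for either 2 h or 48 h, retain unstimulated controls and keep every co-culture five days long. Some short-primed wells should receive active TGF-β1 at 20 ng/ml. He should then record total IL-17+ frequency and calculate double-positive cells over all IL-17+ cells. A lower ratio with both longer priming and supplementation points to delayed activation.

**Question 3. Can he assume that 48 h suits mouse cells?**

No, that interval rests on limited human evidence. He needs a reporter-cell time course of active TGF-β that includes the moment T cells enter, and each conclusion should specify the priming time.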